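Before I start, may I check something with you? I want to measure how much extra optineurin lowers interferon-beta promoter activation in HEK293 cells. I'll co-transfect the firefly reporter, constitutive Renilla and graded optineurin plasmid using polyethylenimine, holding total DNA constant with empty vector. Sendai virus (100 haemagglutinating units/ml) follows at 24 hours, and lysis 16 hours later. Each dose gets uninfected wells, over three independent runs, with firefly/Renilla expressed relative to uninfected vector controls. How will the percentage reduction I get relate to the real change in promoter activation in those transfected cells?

The firefly signal comes only from cells that took up plasmid, and polyethylenimine complexes generally deliver co-mixed plasmids to the same cells. Untransfected cells therefore do not dilute the reduction, as they would in a measurement of secreted interferon. Sendai virus at this dose should induce the promoter strongly through RIG-I, and 16 hours allows ample reporter to accumulate.

One concern is that making extra optineurin could burden transcription or translation and lower luciferase regardless of interferon signalling. A general burden would lower Renilla too and largely cancel in the ratio. To imitate a 50% inhibition, it would have to halve firefly output relative to Renilla. Some mismatch is possible, because Renilla accumulates from transfection onwards while most firefly is made after infection, but a twofold mismatch is unlikely at ordinary plasmid doses with healthy cells. Constant total DNA limits differences in delivery, and the uninfected wells and raw Renilla counts would reveal a substantial burden. A top dose at which Renilla collapses should be treated cautiously. Any effect of the virus itself on Renilla is shared across doses and largely cancels as well.

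The other consideration is basal activity. If infected vector wells give 50-fold activation and optineurin wells give 25-fold, as an illustration, the reduction is 50% in total activity and 51% after subtracting a baseline of one from each. The distinction matters only if induction is weak or optineurin shifts the baseline appreciably, and the uninfected wells at each dose show both.

The measured percentage should therefore be a fair, approximately one-to-one estimate of the real reduction in reporter promoter activation in the transfected cells, averaged over those cells and the infection period. It can be calculated as 100 × (1 − optineurin response/vector response), using each infected ratio minus its matching uninfected ratio, with no correction for transfection efficiency.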